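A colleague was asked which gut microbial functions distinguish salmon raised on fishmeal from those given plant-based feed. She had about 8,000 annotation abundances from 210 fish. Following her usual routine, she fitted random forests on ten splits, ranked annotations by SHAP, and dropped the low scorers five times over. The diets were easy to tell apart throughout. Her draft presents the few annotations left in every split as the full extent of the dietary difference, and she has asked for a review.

The draft risks mistaking a product of the selection procedure for a narrow biological response. Good accuracy cannot exclude this, for two reasons.

First, requiring agreement across all splits punishes any wobble around the cutoff. SHAP can leave a much smaller consensus than averaged Gini importance while predicting equally well. Second, when diets are so distinguishable, a handful of annotations can carry the classifier as successive cuts remove other informative ones.

She should reuse her splits, growing 20 forests per training set, each with a fresh seed and validation subset. She should average their normalized Gini scores, sort them downward, and cut at the knee, where the curve sags farthest beneath its end-to-end chord. Every round's survivors and median AUC should be saved. If the top-scoring round leaves only a few unanimous annotations, rounds one and two deserve particular attention, as do annotations found in at least eight splits.

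Gini has not come out ahead everywhere, so she should tabulate how often each metric selects each annotation. Either list needs confirmation in independent fish.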